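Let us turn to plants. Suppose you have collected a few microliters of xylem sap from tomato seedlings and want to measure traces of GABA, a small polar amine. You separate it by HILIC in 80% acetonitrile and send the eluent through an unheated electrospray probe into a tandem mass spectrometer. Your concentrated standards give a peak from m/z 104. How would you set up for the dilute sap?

An amine can leave this source carrying acetonitrile, which puts GABA at 145. Increase nebulizing gas or LC flow and that adduct may take over. Your 104 can vanish while total signal climbs, and declustering may not bring it back.

So scan through the column, varying both flows and watching both masses. If 145 dominates despite strong drying, quantify its skeletal fragments against a labeled standard's adduct. For tranexamic acid, think of a roughly sixfold lower quantification limit. Evidence beyond that compound is lacking, so let spiked sap decide between your precursors.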